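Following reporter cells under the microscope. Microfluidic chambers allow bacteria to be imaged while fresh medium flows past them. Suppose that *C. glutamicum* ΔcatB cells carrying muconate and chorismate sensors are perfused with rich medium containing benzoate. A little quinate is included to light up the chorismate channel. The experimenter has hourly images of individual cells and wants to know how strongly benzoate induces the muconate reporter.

Perfuse separate, replicated chambers with plain medium, benzoate (A), quinate (B), and both. At matched times, use mean muconate reporter brightness to compute E = (F_AB − F_B)/(F_A − F_none). Independence gives 1, and amplification gives more.

A dark quinate-only chamber proves too little, because a compound that never becomes the ligand can still strengthen the response to its precursor. Quinate can do so at just 0.1 mM. The effect requires QsuB, which routes its carbon toward protocatechuate, so repeat with ΔqsuB cells. Its size under perfusion must be measured.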